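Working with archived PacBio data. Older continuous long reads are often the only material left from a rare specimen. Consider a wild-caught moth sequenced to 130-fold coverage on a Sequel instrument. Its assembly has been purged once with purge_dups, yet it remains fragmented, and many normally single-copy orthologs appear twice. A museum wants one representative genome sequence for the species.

Divergent alleles split assembly graphs whatever the instrument, and deleting redundant contigs leaves those splits unrepaired. Instead, map the reads against the unpurged assembly, exclude those placed on flagged haplotigs, and assemble all remaining reads anew. Continue this cycle until no haplotigs are detected, revising depth thresholds each time because filtered loci retain about half their coverage. Among rounds that preserve gene completeness, select the best compromise between contiguity and ortholog duplication, which may precede the final round. Support is limited and comes from Nanopore data, so verify improvement over the single purge.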